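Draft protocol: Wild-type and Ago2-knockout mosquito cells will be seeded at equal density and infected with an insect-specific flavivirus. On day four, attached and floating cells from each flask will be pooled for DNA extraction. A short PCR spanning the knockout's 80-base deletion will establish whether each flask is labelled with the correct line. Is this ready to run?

Comments: Several days of infection in cells missing a defence invites the concern that injury will be read as a specific effect. These knockouts may well be badly damaged. In an exclusion assay, that would probably depress a second virus's titre and prevent any conclusion that Ago2 is dispensable.

To mislead, however, damage must be able to move the readout. Here the answer is the length of a genomic fragment. Dying cells may give less DNA, but they neither gain nor lose the deletion. Proceed as written.

1. Collect the cells on day four and extract DNA.
2. Run the PCR with the usual reference DNAs and no-template control.
3. Assign each flask by band size.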